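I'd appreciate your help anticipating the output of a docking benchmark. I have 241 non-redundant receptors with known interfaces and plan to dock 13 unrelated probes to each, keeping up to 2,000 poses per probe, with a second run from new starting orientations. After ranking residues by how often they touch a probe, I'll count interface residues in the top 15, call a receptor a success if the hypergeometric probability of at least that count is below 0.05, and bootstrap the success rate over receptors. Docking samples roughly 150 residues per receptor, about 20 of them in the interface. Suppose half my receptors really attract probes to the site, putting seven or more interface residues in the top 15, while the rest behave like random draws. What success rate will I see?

Let's start with what a random receptor does. Drawing 15 residues from 150, of which 20 are in the interface, gives us two hits on average. The hypergeometric probability of four or more is about 0.12, and of five or more about 0.03, so our working threshold is five. Seven or more has a probability of roughly 0.001, and every receptor in the attracting half passes comfortably.

We might worry that such small counts make the test jumpy. One residue does separate failure from success, and the threshold will shift somewhat with receptor and interface size. But the test is exact, so discreteness only makes it conservative. Even moving the false-positive rate across its whole range, from zero to 5%, shifts our overall rate by just 2.5 percentage points. The attracting receptors sit two hits above the threshold, so this concern doesn't change our answer.

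Next we ask whether the reference matches the sample. Using the 150 sampled residues avoids crediting docking merely for finding the surface. Real top-ranked residues also tend to cluster, however, and a misplaced or randomly placed patch has more variable overlap than independent draws. Neither a second run nor the bootstrap would cancel that. If it raised false positives to 15%, for illustration, we would see about 58% overall. Here we have specified that the other half behave like random draws, so that inflation doesn't enter the prediction, although a random-patch null would be useful when interpreting real data.

We therefore expect 0.5 × 1 + 0.5 × 0.03, or about 52% success. That is roughly 124 of 241 receptors, comprising 120 or 121 real successes and about four chance ones. The 95% bootstrap interval should run from roughly 45% to 58%, and the second run should give nearly the same rate, with the few chance successes possibly changing identity.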